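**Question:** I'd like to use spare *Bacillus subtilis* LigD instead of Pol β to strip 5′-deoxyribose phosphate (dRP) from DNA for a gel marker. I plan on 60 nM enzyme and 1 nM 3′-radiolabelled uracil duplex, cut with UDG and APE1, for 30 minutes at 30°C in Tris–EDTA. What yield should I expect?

**Best answer:** You're providing the reactive group with little of its normal context, and neighbouring parts often help to seat a target. Immune peptides trimmed near their binding core can lose potency, for instance, possibly because the flanks steady binding.

Your absent flank is the nucleotide next to the dRP, and your buffer prevents its replacement. Expect essentially nothing above spontaneous loss, leaving a marker that is mostly starting material.

Unlike Pol β, this LigD releases dRP detectably only after gap filling, even though cleavage needs no metal. Replacing EDTA with 0.6 mM MnCl₂ and 10 µM templated dNTP should release about half, while the matching ribonucleotide releases more but favours sealing. For an unsealed marker, build a fully paired nick with an extra, dangling 5′-phosphorylated deoxyuridine, treat with UDG alone, and add LigD without metal.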